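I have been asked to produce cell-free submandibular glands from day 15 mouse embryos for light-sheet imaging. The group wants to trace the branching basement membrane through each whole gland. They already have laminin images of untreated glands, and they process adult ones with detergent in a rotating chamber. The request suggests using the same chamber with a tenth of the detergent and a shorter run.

Diluting the detergent does nothing to replace the support the cells provide. Matrix this young may fold in once emptied, as newborn pancreas does even in brief, dilute alkali. Laminin could still stain brightly while the branches I need to trace are crushed together.

I will therefore brace the glands while their cells are intact. Straight after dissection, they get 5 minutes of agitation at room temperature in fresh 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, followed by thorough water rinses. Only then do they meet detergent. This carbodiimide links carboxyl groups to amines and is thought to stay outside intact cells, whereas an aldehyde would fix their contents too.

The support for this is qualitative imaging of NaOH-treated pancreas, so both my organ and my detergent need validating. I will image native glands beside scaffolds made with and without EDC, checking for open branches, continuous laminin and collagen IV, and loss of nuclei, cytoplasm and E-cadherin. Then I will adjust concentration and time to the mildest treatment that works.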